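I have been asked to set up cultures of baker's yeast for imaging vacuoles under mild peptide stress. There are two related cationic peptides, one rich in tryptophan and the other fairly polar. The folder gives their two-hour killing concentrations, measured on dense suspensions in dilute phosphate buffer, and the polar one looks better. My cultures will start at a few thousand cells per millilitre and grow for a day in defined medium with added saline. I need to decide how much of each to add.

A killing concentration belongs to its assay, and related peptides can respond very differently to leaving that assay. My instinct is to add tenfold more for the salt. But I will also have fewer cells, longer exposure and a gentler endpoint, which could cancel a small salt penalty. The tryptophan-rich peptide might stop growth at its buffer value, while the polar one might need tens of times its own.

So I need two separate doses. I will check killing in phosphate-buffered saline, then run twofold dilutions from 0.4 to 100 μM in my actual medium, density and duration. XTT reduction will give me the concentration that cuts metabolism by 90%. I will start at a quarter to a half of that, even if this falls below the buffer value.

This reasoning rests on thin evidence from Candida albicans, so I should not borrow its multipliers for baker's yeast. A dilution plate beside the imaging cultures will tell me whether growth is substantial but reduced, and a dye exclusion check will show whether most membranes are intact.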